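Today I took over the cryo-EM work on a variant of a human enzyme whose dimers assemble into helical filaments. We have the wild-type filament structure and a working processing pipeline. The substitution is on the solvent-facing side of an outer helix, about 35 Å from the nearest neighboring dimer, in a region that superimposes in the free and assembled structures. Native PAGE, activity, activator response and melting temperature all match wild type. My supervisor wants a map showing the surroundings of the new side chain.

Normal gels and activity do not by themselves show that a protein will be filamentous on a grid. Dimers can often catalyze and respond to activator alone, and oligomer bands say little about long polymers in ice. That becomes a problem when a substitution alters an assembly contact, including a residue that reorients on assembly or supports the backbone at a contact. In that case, particularly with reduced thermal stability, I would begin by picking free dimers.

This residue is 35 Å from the next dimer, points into solvent and sits in a region that does not move on assembly. It is not an interface residue by any of those criteria. The melting data agree, since the variant's Tm minus the wild type's is essentially zero. I have no reason to expect lost filaments, and I will use the helical pipeline.

First, I will freeze the variant at the concentration and in the buffer that worked for wild type. If we also want the activator-bound state, I will check that the mixture stays soluble and screen it separately, as I would for any ligand.

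Second, I will look through the screening micrographs for good ice and well-separated filaments, and collect from those areas. This ordinary inspection would also reveal anything unexpected about the sample.

Third, I will trace filaments with the existing settings, extract overlapping segments in the established box, and run reference-free classification to remove poor segments.

Fourth, I will refine against a low-pass-filtered wild-type map, starting from the known rise and twist and allowing both to adjust. Peripheral regions are often less well resolved, so I may need local refinement around the outer helix.

Finally, I will fit the model and compare the density around the substituted residue with wild type at a matched resolution. Nothing here calls for a separate dimer search or extra assembly measurements, so I will book the session.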